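A hasty reader takes a negative PCR from a sheep's nasal swab to mean no mycoplasma. Yet the extract can inhibit amplification, possibly through abundant background DNA, so that a tenfold dilution turns positive despite containing less target.

In competitive vaccine assays, the preservative thimerosal accompanies samples onto the plate and lowers signal, possibly by damaging assay proteins. Since lower signal means more antigen, potency can be overstated. Both readouts respond to the sample's other contents.

Exercise.

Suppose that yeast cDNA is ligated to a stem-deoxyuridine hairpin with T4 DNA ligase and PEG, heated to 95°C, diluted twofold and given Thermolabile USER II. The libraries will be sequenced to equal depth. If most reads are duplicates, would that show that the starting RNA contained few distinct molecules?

Solution. It would not. The used ligation mixture surrounds the target as swab material and preservative do, and here hairpin opening suffers. The few opened molecules get copied repeatedly, so diversity reads low. Unlike the swab's tenfold dilution, this twofold one provides no rescue.

Through an unknown mechanism, USER II cleaves only about 10% of ligated product there, although free adapter in ligation buffer is almost completely cut. Purify on a silica column first, trading about 9% of the material for about 86% cleavage. Leave the deoxyuridine in the stem, where it cuts better than in the loop. Digest with 2 U in fresh CutSmart for 15 minutes at 37°C, repurify, and retitrate PCR cycles.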